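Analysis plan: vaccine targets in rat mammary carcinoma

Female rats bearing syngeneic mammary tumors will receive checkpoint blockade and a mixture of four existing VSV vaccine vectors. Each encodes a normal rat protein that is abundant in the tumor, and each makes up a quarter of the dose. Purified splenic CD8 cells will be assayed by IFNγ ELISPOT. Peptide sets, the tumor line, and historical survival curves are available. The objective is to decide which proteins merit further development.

The conventional choice would be one harvest 7 to 10 days after dosing ends, at the antiviral peak. That risks discarding useful targets. Self-reactive CD8 responses may still be building as antiviral ones recede, and a divided dose can leave them undetectable until weeks later.

The primary endpoint will therefore fall 30 days after the last dose. Support for this timing is limited and comes from mice, so a day 10 cohort will check its relevance to rats. That cohort cannot eliminate a candidate.

Both dates will include blockade-only animals and irrelevant-antigen vector controls matched for total dose and blockade. We will subtract unstimulated from stimulated spots, multiply by 10^6, and divide by CD8 cells plated. Proteins advance if their specific responses exceed same-day vector controls. Negatives will be retested singly at full dose, and borderline, rising responses will be sampled later.

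Harvest dates will be allocated at enrollment, with treatment starting early enough for controls to reach them. Deaths will be reported by arm, because losing weak responders inflates late means.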